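Some cell-free translation systems are meant to depend on a nucleotide-converting enzyme that they make themselves. Leaving out the purified enzyme should ensure this, but other ingredients bring its activity along and must be cleaned or omitted.

Similarly, a shortened DNA-unwinding enzyme can seem to need no ATP, probably because nucleotide stays bound during purification. Longer dialysis brings the dependence back. Both cases point to an unlisted supply that makes the intended one look unnecessary.

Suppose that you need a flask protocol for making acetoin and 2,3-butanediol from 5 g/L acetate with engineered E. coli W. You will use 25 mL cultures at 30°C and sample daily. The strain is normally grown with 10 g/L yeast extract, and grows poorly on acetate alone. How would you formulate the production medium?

A growth aid that doubles as raw material can sustain output by itself, concealing what the chosen substrate could do.

| System | Intended input | Other supply |
|---|---|---|
| Translation | Newly made enzyme | Impurities |
| Unwinding | ATP | Probably bound nucleotide |
| Culture | Acetate | Yeast extract |

Keeping the extract could therefore give a convincing titer that owes almost nothing to acetate. An acetate-free control detects this but cannot repair it.

Unlike an impurity, the extract needs a replacement. The empirical choice is 0.88 g/L aspartate, added once, plus vitamins, in buffered mineral medium with trace metals. Favour a host lacking ldhA and adhE, even with shaking. Sum both products, subtract the control, and expect about 0.05 g per gram of acetate consumed.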